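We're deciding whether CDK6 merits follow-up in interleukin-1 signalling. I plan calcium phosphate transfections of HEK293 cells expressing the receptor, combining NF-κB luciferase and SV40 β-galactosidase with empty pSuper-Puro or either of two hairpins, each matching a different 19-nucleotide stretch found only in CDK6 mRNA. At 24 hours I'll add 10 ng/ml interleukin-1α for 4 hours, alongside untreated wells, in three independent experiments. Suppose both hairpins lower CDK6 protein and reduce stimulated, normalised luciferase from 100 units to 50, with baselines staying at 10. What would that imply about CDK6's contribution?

I'll start with the size of the effect. Interleukin-1α raises the control from 10 to 100 and the knockdowns from 10 to 50. Induction therefore falls from tenfold to fivefold, and the increase above baseline falls from 90 to 40, a loss of about 56%. The steady baseline argues against a general depression of reporter expression.

Could I also be silencing the close homologue CDK4? Protein similarity doesn't settle that, because hairpins recognise RNA sequence, and both target stretches occur only in CDK6. Partial matches can cause some repression, but two different hairpins would each have to lower CDK4 enough to produce much the same effect. That is unlikely, as is a shared accidental hit on another pathway component. Their common, confirmed effect on CDK6 protein is the simpler explanation.

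I also wonder about the denominator, since the SV40 enhancer can respond to NF-κB. To create this result, though, β-galactosidase would have to double in knockdown cells relative to controls, and only after stimulation. It is a stable enzyme that has already been accumulating before the four-hour treatment, so such a shift is improbable. Moreover, weaker NF-κB activity would tend to lower it and understate the effect. A glance at the raw readings would confirm this.

I would conclude that CDK6 contributes positively to interleukin-1-induced NF-κB transcription in these cells, is needed for the full response, and merits follow-up. I wouldn't say it supplies exactly half, since the remaining response could reflect residual CDK6 or CDK6-independent signalling. Nor does this show whether it acts directly or through its kinase activity. My next steps would be to measure endogenous targets such as IL8 and to attempt rescue with hairpin-resistant wild-type and kinase-dead CDK6.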